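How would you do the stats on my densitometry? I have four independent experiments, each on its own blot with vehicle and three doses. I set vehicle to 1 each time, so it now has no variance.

Go back to the values before you set vehicle to 1, and analyze their logs with blot as a blocking factor. That handles differences between blots while keeping vehicle's variation.

1. Divide each band by its loading control and take log2.
2. Run a repeated measures one-way ANOVA, matching by experiment. In Prism, use four rows for experiments and four columns for treatments. In R, fit log_value ~ dose + blot, with both as factors.
3. Compare each dose with vehicle using Dunnett's test. If your planned question was whether the response rises or falls with dose, test for a linear trend instead, which is often more powerful.
4. Convert the differences and 95% confidence intervals back to fold changes.

If you only have the normalized values, the same blocked analysis on their logs gives identical treatment comparisons, because the blot term absorbs the normalization. Just avoid an ordinary ANOVA or unpaired t-test against that column of ones.

You can still plot fold change with vehicle at 1. Show all four experiments as points, and say in the legend that statistics used log values matched by blot.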